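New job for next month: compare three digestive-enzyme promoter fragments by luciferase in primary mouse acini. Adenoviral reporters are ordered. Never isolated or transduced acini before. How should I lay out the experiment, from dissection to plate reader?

Infect freshly isolated acini and read at about 24 hours, since digestive-enzyme promoters fade quickly. Test all three fragments within each preparation, using three or four mice on separate days.

1. Titre the viruses side by side. Include promoterless and CMV controls, plus a Renilla adenovirus for normalisation, and work at BSL-2.
2. Remove the pancreas immediately after euthanasia. Inject it with 5 mL of oxygenated DMEM containing about 100 to 200 U/mL collagenase, 0.25% BSA and 0.1 mg/mL soybean trypsin inhibitor.
3. Mince and shake at 37°C for 20 to 40 minutes, stopping when gentle pipetting releases small clusters.
4. Filter through 100 to 150 µm mesh, settle through 4% BSA and wash twice at 50 g. Aim for 90% viability.
5. Resuspend in collagenase-free medium, add Renilla virus to the whole batch, then split into triplicate wells in a 24-well plate.
6. Add the reporters, initially at 10^6 and 10^7 infectious units/mL.
7. Next day, pellet, wash and lyse in 100 µL of passive lysis buffer. Read 20 µL promptly in a white plate, as acinar proteases degrade luciferase.

Compare firefly/Renilla ratios with the mouse as your replicate, adding a non-acinar line if specificity matters. Practise the isolation twice while the viruses are coming, because overdigestion is the usual beginner's problem.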